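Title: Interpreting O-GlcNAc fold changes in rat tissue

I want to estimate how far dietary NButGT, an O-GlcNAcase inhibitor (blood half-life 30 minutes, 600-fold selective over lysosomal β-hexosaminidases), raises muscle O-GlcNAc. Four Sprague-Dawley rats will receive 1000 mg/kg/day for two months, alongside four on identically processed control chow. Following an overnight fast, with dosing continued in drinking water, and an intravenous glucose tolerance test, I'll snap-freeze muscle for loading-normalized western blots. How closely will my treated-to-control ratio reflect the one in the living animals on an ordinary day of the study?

The detail that stands out is the 30-minute half-life. If dosing stopped with the food, an overnight fast would clear the inhibitor and let O-GlcNAc fall back towards baseline. Your dosed drinking water covers that gap, since rats keep drinking through the night.

They do drink less when fasted, and they will take in little drug during the glucose tolerance test. However, 1000 mg/kg/day is a very large dose for an inhibitor with submicromolar affinity, so there is room for intake to drop. A test lasting one or two hours would lower blood levels roughly 4- to 16-fold, but O-GlcNAc lags behind, because inhibition must first wear off and the accumulated modification then takes hours to clear. Both groups share the fast and glucose load, whose effects should be small beside sustained O-GlcNAcase inhibition, and snap-freezing preserves the state at collection.

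Your ratio should therefore be a good estimate of the ordinary-day elevation. Any shortfall is likely to be smaller than the scatter of western blots with four rats per group.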